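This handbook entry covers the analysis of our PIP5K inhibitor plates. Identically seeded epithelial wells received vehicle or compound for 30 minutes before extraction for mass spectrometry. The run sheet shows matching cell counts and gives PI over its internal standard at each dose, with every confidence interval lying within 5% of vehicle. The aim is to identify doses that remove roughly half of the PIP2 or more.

Use the usual ratio to PI for these plates.

1. Read the PI entries on the run sheet. Ratios become misleading when treatment changes PI per cell, as can happen after two days of combined PIP5Kα/γ knockdown, where falling PI can conceal lost PIP2. Here the counts match and PI is within 5% at every dose, which could neither create nor conceal a halving.

2. Correct each lipid with its internal standard, then divide PIP2 and PIP by PI from the same well. The standards account for recovery, and PI accounts for the amount of cell material. Substituting protein would be likely to widen the errors for no benefit.

3. Divide each ratio by the vehicle mean from the same experiment, which removes differences between days. Read the results as changes in abundance, so that a PIP2 value of 0.5 means about half remains.

4. Plot the values against dose with confidence intervals, so that borderline doses are apparent, and select those that reach the target.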